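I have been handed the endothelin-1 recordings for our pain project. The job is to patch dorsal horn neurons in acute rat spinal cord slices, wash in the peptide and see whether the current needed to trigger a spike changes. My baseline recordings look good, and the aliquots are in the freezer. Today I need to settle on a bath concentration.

Ordinarily I would use tens of nanomolar to ensure penetration, but that could constrict the vessels surviving in my slices. From about 1 nM, recordings can destabilize and lose their spikes, which I might mistake for neuronal inhibition. So I will pilot 50, 100 and 200 pM in separate slices while imaging a nearby large vessel. I will keep the highest dose that causes no narrowing or movement and holds series resistance within 15% for 30 minutes. These doses come from sparse amygdala evidence, so my own vessel check decides.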